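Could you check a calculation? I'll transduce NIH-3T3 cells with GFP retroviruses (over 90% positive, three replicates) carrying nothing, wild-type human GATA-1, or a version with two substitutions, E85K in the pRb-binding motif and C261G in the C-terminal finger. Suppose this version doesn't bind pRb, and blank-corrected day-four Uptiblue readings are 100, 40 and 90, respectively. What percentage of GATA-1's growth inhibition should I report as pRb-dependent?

Let's put the arithmetic up first. Wild-type GATA-1 lowers the signal by 60 units and the mutant lowers it by 10, so the mutant has lost 50 of 60, or about 83%, of the inhibition. The question is what we can attribute that loss to.

Uptiblue responds to the reduction of resazurin by living cells, so it reflects cell number multiplied by reducing activity per cell. A metabolic change or a saturated reading could shift our percentage, and a cell count would check that. Either would have to be substantial to explain 40 against 90, and neither is the main difficulty here.

Now let's imagine that pRb plays no part at all, and that GATA-1 slows these cells entirely by binding DNA and changing transcription. C261 is one of the four cysteines holding zinc in the C-terminal finger, which is the principal DNA-binding domain. Replacing it with glycine should unfold that finger and essentially abolish binding to GATA sites, and it may also disturb other partners or protein stability. We would then expect the double mutant to read close to the empty vector, at perhaps the very 90 we have. The same numbers therefore fit both complete dependence on pRb and none. Showing that the mutant fails to bind pRb doesn't separate these explanations, and GFP positivity shows only that the cells were transduced.

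We shouldn't report any percentage as pRb-dependent from this experiment. We can say that the E85K/C261G double mutant loses about 83% of wild-type inhibition of the Uptiblue signal. To isolate pRb's contribution, we need E85K alone, shown to lose pRb binding while retaining nuclear expression, DNA binding and reporter activation, with C261G alone alongside it. We can then calculate (E85K reading − 40)/60, using controls from the same run, and check whether pRb depletion similarly relieves inhibition by wild-type GATA-1.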